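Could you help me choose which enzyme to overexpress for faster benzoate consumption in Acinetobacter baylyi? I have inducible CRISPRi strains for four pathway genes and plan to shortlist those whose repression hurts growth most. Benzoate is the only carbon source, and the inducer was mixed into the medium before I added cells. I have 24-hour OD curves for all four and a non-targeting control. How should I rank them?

Ranking these curves could make an important enzyme look dispensable. Repression begun during lag can understate the defect, perhaps because poorly silenced cells take over.

Repeat the plate, adding inducer once ln(OD) climbs linearly on benzoate, while more than three doublings remain to dilute existing enzyme. Minimum growth rates may come out nearly twofold lower. Rank by the lowest sliding-window slope of ln(blank-corrected OD) after induction, relative to the induced control at similar density. Evidence for this timing is narrow, so keep wells induced from the start for each gene.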